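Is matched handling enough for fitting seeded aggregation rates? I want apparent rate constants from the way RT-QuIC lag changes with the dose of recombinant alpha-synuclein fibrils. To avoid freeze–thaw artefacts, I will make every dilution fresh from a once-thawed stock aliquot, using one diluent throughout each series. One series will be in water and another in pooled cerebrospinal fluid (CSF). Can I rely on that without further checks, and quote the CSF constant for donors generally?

Yes, you can rely on it to keep freezing differences out of each series. You need no freeze–thaw comparison while every dilution is fresh. Extending the CSF result to individual donors does require more work.

Your precaution matters because the rate comes from a slope. If early growth is exponential, lag = constant − ln(dose)/k, and the slope against ln(dose) is −1/k. In one RT-QuIC setup, and possibly others, thawed water dilutions come up markedly early, with the weakest doses gaining most. That flattens the line and inflates k, and subtracting a fixed time cannot repair a slope. The same fibrils in CSF show no noticeable freezing shift.

Matched handling leaves the influence of CSF itself in place. It shortens lags relative to water in a pH 6.9, 50 °C assay, but strongly inhibits seeding relative to buffer in a PBS assay with beads at 37 °C. Donors can differ by hours at one dose, tending to be slower when ApoA1 plus ApoE is higher. A pool hides that variation.

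1. Keep single-use, snap-frozen stock aliquots at −80 °C.
2. Prepare tenfold series in water and in seed-negative CSF without blood contamination. Include replicates and unseeded wells.
3. Fit each diluent separately over its linear range, taking k = −1/slope.
4. Put an identical low dose into negative CSF from several individuals and into water, and keep reading until the slowest crosses threshold. This sizes the donor effect on lag without correcting it.
5. If you later want frozen dilutions, first compare once-frozen and unfrozen halves at 50 pM and 50 nM final, in triplicate on one plate with unseeded controls. Match the tubes, mixing and time unfrozen. A difference beyond replicate scatter calls for a repeat on another day and continued fresh dilution. Agreement permits one freeze, with occasional rechecks of stored aliquots.

Go ahead with your fresh series, add the donor spikes, and report the CSF constant for that pool and assay, with any extension across donors marked as approximate.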